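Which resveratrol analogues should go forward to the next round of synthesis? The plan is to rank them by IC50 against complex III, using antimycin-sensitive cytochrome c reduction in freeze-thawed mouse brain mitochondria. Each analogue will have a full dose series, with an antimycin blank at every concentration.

A falling curve may reflect a climbing blank. Resveratrol itself lowers calculated activity at 50 μM, apparently by raising the antimycin-insensitive rate without lowering the total, so an IC50 fitted to the difference need not measure inhibition.

Before fitting, plot each analogue's total rate, insensitive rate and total minus insensitive rate against dose, in the same absolute units. Rank the analogues whose total falls over a steady background. Where the background rises as the difference shrinks, mark the analogue as unresolved, and keep it out of the ranking until independent evidence shows whether it inhibits.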